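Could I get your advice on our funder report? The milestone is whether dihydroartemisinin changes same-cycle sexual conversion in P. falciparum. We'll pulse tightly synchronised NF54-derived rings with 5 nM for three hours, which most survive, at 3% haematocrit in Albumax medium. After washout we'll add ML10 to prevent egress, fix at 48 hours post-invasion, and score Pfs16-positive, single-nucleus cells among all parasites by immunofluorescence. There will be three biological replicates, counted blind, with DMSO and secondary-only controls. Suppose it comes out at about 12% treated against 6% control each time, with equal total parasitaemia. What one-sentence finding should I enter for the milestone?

The wording depends on whether anything besides conversion could double that fraction. Selective killing is the first candidate, since losing asexual parasites enriches whatever remains. However, you would need to lose about half the population to move from 6% to 12%. Most of yours survive and total parasitaemia is equal, so that explanation falls short.

Reinvasion could dilute the controls or introduce next-cycle gametocytes, but ML10 holds the schizonts inside their red cells, keeping you within the treated generation. Albumax medium can raise baseline commitment because it supplies less lysophosphatidylcholine than serum, but both arms share it, so it cannot create the difference by itself.

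What I cannot dismiss is the scoring rule. A single nucleus at 48 hours is informative because asexual parasites should have become multinucleate by then. Dihydroartemisinin delays or arrests rings, including those that survive, so in the treated arm that criterion loses much of its meaning. Identification then rests on Pfs16 alone. It is a good early gametocyte marker, but any expression in stalled cells, including committed parasites that would otherwise have divided and converted next cycle, would be scored as same-cycle conversion. Only six extra cells per hundred are needed. They would still count towards parasitaemia, and blinding, replication and secondary-only controls would not expose them. This is a risk rather than a demonstrated artefact, but it pushes in exactly the direction of your result.

If the numbers come out as you suppose, I would enter: “In three biological replicates, a three-hour, 5 nM dihydroartemisinin pulse on rings increased Pfs16-positive, single-nucleus parasites at 48 hours from about 6% to 12%, consistent with increased same-cycle sexual conversion, although drug-induced developmental delay has not been excluded.” I am confident that sentence is defensible. Before dropping its last clause, keep a parallel aliquot of each arm with reinvasion blocked for several more days, and see whether the excess becomes morphologically recognisable gametocytes.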